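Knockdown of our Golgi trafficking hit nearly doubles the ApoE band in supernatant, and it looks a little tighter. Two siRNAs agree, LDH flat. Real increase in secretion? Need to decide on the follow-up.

Possibly, but I wouldn't call it yet. The tighter band suggests that knockdown has reduced ApoE O-glycosylation or sialylation, which is very plausible for a Golgi hit. The monoclonal WUE-4 can under-read sialylated ApoE, so losing sialic acid could strengthen the band with no extra protein. Other antibodies may be unaffected, so test yours. Concentrating a smear into one band can also make it look stronger. Two siRNAs and flat LDH argue against off-target effects and leakage, but don't exclude either of these.

First, requantify unsaturated images with a box covering the whole smear, though this won't remove antibody bias. Then treat control and knockdown media with broad-specificity sialidase for an hour at 37°C, alongside mock digests, and confirm that the bands now migrate together. Add O-glycosidase if they don't. Probe with your usual antibody and a polyclonal or one against a distant epitope. Include a twofold dilution series, normalise to cell protein and take the fold change from the digested lanes.

If the difference disappears, follow up glycosylation and Golgi enzyme localisation. If digestion is incomplete or the antibodies still disagree, use targeted mass spectrometry on unmodified peptides, since an ELISA could share the same bias.

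If the doubling survives, there really is more ApoE in the medium. Measure lysate ApoE, digested the same way, and mRNA to check for increased production, and another secreted protein for specificity. Reduced reuptake or surface binding can also raise medium ApoE, so compare a short collection with and without heparin, which releases the surface pool. I'd commit to a pulse-chase and an siRNA-resistant rescue once the increase has passed the digestion test.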